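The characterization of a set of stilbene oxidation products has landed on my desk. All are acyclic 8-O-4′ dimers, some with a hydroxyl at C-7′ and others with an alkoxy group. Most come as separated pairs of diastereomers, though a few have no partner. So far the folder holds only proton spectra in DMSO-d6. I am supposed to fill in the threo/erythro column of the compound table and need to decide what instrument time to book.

My first instinct is to use J(7′,8′), with 7–9 Hz meaning threo and 3–4 Hz meaning erythro. But that rule comes mainly from neolignans in chloroform. In DMSO, both stilbene alcohols give slightly over 6 Hz, so I could easily call everything threo. Bond rotation probably averages the couplings, although that is unproven. The ethers are just as indistinguishable, so lost hydrogen bonding cannot explain it all. ROE won't separate the isomers either.

First, I need carbon spectra of each pair with the same solvent, temperature, concentration and referencing, good enough to resolve a few tenths of a ppm. I'll add HSQC and HMBC to locate C-7′ and C-8′, because they swap order. For resveratrol-derived alcohols, I should look near 76 and 84 ppm respectively, and for isobutyl ethers near 84 and 82 ppm.

Second, I'll compare isomers with the same C-7′ substituent. The one with both carbons further downfield, typically by 0.5–1 ppm, goes down provisionally as threo. This comparison carries the assignment. Any published shifts I consult must come from the same solvent, since an erythro alcohol in acetone can lie downfield of its threo partner in DMSO.

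Third, because the gaps are small, I'll rerun at least one alcohol pair in acetone-d6. There I expect around 7 Hz for threo and a little below 6 Hz for erythro. I'll read the H-8′ doublet, as H-7′ may carry an extra hydroxyl splitting of about 5 Hz.

Fourth, I'll check that the larger acetone coupling belongs to the isomer with the downfield carbons. Any conflict stays tentative, as does every compound without a partner.

The table also needs a footnote. These are relative configurations based on NMR precedent, without crystallographic proof. The acetone check has thin support for alcohols and is untested for ethers. Before extending any of this to cyclized dimers or other neolignans, I would try it on a known pair.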